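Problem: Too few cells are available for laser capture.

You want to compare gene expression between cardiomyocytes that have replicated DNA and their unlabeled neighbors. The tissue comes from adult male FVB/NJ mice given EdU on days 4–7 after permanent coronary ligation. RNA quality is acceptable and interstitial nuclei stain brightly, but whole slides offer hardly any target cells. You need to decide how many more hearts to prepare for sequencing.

Move the injections to days 12–15 before increasing animal numbers. Give 200 µg EdU intraperitoneally each day and collect on day 17. Each dose labels only briefly, and cardiomyocyte synthesis peaks about then, so week-one tissue offers roughly a tenth as many targets or fewer.

Targets will remain scarce. Budget for about one cardiomyocyte nucleus in 50 within the infarct and one in 200 at the border, and divide the number needed by that fraction to estimate your screening load. The timing is not firmly established, so verify the yield in a few hearts first.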